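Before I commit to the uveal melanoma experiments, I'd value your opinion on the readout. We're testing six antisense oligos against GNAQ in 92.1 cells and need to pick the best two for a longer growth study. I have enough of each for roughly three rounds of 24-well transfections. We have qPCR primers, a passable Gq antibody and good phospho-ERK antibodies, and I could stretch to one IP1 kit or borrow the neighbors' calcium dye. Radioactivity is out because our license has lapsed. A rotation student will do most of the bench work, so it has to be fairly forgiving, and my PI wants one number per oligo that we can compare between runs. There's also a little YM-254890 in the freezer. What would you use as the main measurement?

I'd use GNAQ qPCR, reported as percent mRNA remaining versus a chemistry-matched nontargeting oligo. Assuming these are RNase H gapmers, it measures their action directly and is forgiving for a student.

Run three independent transfections in duplicate at about 20 nM, harvest at 24 to 48 hours, and normalize to two reference genes. If round one doesn't separate the oligos, drop to 5 nM. Keep the amplicon clear of their binding sites, and check GNA11 for cross-knockdown.

Confirm the best two or three at 72 hours by Gq blot and IP1, using 100 nM YM-254890 to define full inhibition. IP1 can fall far less than protein with highly active receptors. That may not hold for mutant Gq, but check the blot before rejecting an oligo on IP1 alone. IP1 becomes the better main readout if your oligos block translation. Phospho-ERK is more variable, and calcium dye reports constitutive signaling poorly. Drop any oligo that also kills Gq-independent cells.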